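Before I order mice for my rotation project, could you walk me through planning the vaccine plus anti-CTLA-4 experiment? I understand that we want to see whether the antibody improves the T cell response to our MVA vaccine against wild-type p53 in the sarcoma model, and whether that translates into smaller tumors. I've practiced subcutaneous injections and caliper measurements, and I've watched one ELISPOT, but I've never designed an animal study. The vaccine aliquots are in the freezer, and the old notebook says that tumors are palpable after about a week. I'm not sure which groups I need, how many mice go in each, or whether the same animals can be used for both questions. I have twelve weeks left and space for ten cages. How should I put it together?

Use four groups: control MVA plus isotype, control MVA plus anti-CTLA-4, MVA-p53 plus isotype, and MVA-p53 plus anti-CTLA-4. Your key comparison is combination versus vaccine alone. Use separate cohorts, because spleen ELISPOT means killing mice before tumor growth has played out.

1. In weeks 1 to 3, confirm animal protocol coverage, order and acclimate mice, and expand mycoplasma-free cells. Check the vaccine titer and your supply of control MVA, antibodies and peptides. Use 6 to 8 week old females matching the tumor's strain (BALB/c for Meth A).

2. At five per cage, you have 50 mice. Allocate eight per group for growth, four per group for ELISPOT, and two for practice. This detects only large effects, so check power against the notebook's variability.

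3. In week 4, implant the notebook's cell dose. Randomize by size once tumors are palpable, mixing treatments within cages if biosafety rules allow.

4. Vaccinate then and boost a week later. Use the lab's established dose and route, typically 10 to 50 million pfu. A common antibody regimen is 100 to 200 micrograms of 9D9 or 9H10 intraperitoneally every three days for three doses, starting at priming.

5. Harvest the ELISPOT cohort seven days after boosting. Plate 250,000 live splenocytes per well in triplicate with p53 peptides, an MVA peptide, vehicle or ConA, and freeze the rest. Expect modest responses, since p53 is a self-antigen.

6. Measure the growth cohort blinded three times weekly through week 10, calculating volume as length times width squared, divided by two. Set humane endpoints beforehand and compare growth with a mixed model. That leaves two weeks for delays and analysis.

If the old tumors varied widely, put twelve per group into growth and assay blood instead, accepting fewer cells. If they reached endpoint within three weeks, start treatment around day 3. Do a complete practice ELISPOT before the real harvest.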